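Force-field benchmarks are meant to identify which model of atomic forces best reproduces real proteins. Repeated simulations of one protein may favour a model consistently, yet the ranking can change with the next protein. The error bars never included differences between proteins.

Brain-scan benchmarks rank methods for removing head-motion noise. One method starts randomly, so rerunning it can reverse a close ranking. Resampling participants from one run conceals this. In both cases, the repeats share something that helps decide the answer.

**Exercise.**

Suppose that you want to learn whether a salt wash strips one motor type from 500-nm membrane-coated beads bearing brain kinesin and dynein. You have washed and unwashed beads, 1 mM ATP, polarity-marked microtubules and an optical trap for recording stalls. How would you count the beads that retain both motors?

**Solution.** Any series of readings from one contact shares a starting state, so agreement says little about other starts. A bead's orientation corresponds to the single protein or random start. Only about 8% of its surface can reach the microtubule, and engaged motors and the coverslip probably hinder rotation. Despite the lipid coat, one-way stalls could make a retained motor seem stripped.

Count placements as your trials. Record several stalls, lift the bead clear, switch off the trap briefly to let it tumble, and retest it on the same microtubule. Score "both" after clear stalls in each direction. If directions are equally likely, allow six independent, active placements to keep misses below 5%.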